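How can you search thoroughly and miss what is there? Think of someone examining skin scrapings for scabies. The checklist says mites, eggs and droppings, but blades chop mites and hatching breaks shells. A slide holding only fragments can be scanned completely and called negative.

Software does it too. A database search can miss the *ail* gene throughout a collection of *Yersinia enterocolitica* carriers, probably because its reference copy is too dissimilar. Reader and program each work from too narrow a picture of the target.

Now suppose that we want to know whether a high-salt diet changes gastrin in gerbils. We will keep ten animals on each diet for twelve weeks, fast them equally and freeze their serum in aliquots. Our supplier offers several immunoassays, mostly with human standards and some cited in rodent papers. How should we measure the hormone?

An antibody also has a narrow picture, a small patch of a molecule, and relatives that differ there may escape it. Human gastrin is our intact mite or reference gene, and gerbil gastrin the possible escapee. We might wrongly declare that salt does nothing.

For gerbils, that is only a suspicion. In mice, though, a published human ELISA can miss known hypergastrinaemia, for reasons still unresolved. So audition your assay. Besides spikes and dilutions, test about four gerbils given sustained proton pump inhibition, with acid suppression verified, against four matched controls. They should separate clearly. If they don't, move to a radioimmunoassay, and require that it detect raised gastrin in gerbils before you believe a null.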